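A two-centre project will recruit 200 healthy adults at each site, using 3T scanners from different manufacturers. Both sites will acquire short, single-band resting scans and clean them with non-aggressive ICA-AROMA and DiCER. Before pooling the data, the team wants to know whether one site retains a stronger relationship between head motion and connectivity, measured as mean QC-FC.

ICA-AROMA finds different components from different random starts, so reprocessing the same scans of this kind changes a cohort's QC-FC. DiCER widens that variation.

Question 1. Why is one value per site inadequate, even with 200 people each?

Answer. The randomness does not wash out across participants. A gap between two single values mixes any site difference with the luck of those runs. Fixing the seeds reproduces the same mixture.

Question 2. What should the team compute?

Answer. With preprocessing and exclusions unchanged, it should run ICA-AROMA about ten times per scan from different starts. Each run passes separately through nuisance regression, DiCER, filtering and connectivity estimation. Within each site and run, every edge is correlated with mean framewise displacement across participants, yielding mean QC-FC and its distance dependence.

Question 3. Suppose the sites swap rank between runs. What belongs in the report?

Answer. The team should give each site's mean, minimum and maximum for both measures, and state that neither site consistently retains more motion dependence.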